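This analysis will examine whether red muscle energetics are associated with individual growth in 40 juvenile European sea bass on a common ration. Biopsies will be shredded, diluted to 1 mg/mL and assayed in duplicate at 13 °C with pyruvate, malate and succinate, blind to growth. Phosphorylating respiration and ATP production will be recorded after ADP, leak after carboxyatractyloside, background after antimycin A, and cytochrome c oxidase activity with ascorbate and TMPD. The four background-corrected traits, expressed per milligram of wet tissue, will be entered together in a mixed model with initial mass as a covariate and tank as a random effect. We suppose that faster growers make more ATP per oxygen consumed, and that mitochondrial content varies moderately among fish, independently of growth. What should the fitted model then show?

I start by writing each rate per milligram as mitochondrial content multiplied by the rate per unit of mitochondria. ATP production is then content times specific respiration times ATP made per oxygen, and only that last factor is supposed to track growth.

Could normalising to wet tissue create or hide an association? To create one, content would have to covary with growth, which we have supposed it does not. It could dilute the association if I examined ATP production alone. Here, though, the traits enter together, and content raises all four in step. Holding respiration and cytochrome c oxidase constant removes most of that shared variation, including any weighing error. Among fish consuming the same oxygen, the one making more ATP is the more efficient. A linear model only approximates a ratio, but with moderate variation in content the approximation should be good.

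I also wonder about collinearity, since ATP production and respiration will be strongly correlated. A correlation of 0.8 to 0.9 would widen their standard errors roughly 1.7 to 2.3 times relative to uncorrelated predictors, which matters with 40 fish. Yet the part they do not share is the efficiency signal I want. It would be lost if assay noise rivalled the true differences in efficiency, and the duplicates will show whether it does. Otherwise I expect wider intervals without a systematic change of sign.

The model should therefore show a positive coefficient for ATP production and a negative one for phosphorylating respiration, roughly equal and opposite if both are log-transformed. Cytochrome c oxidase should be near zero. Leak should be near zero or weakly negative, because any effect it has through efficiency is largely captured already. Significance will depend on how strongly efficiency affects growth. I would read the negative respiration term as more oxygen spent for the same ATP, and plot growth against the ATP-to-oxygen ratio to display the result directly.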